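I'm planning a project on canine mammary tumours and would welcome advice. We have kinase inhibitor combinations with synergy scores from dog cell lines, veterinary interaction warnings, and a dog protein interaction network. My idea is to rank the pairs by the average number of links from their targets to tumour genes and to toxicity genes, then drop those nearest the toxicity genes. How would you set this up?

Don't drop any yet. In most human cancers, synergistic unflagged kinase inhibitor and taxane pairs lie nearer both lists than antagonistic flagged ones. Watch for the same in dogs.

Add a second score: propagate from pooled targets by random walk (restart 0.5), retain non-targets above the probability curve's elbow, and run preranked enrichment per gene set. On the human network this mostly pulls disease and toxicity signals apart, except for heart and nerve toxicity.

Try both on held-out flagged and unflagged canine pairs of matching synergy and class. Keep distance only if it reliably finds the warnings and enrichment does no better.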